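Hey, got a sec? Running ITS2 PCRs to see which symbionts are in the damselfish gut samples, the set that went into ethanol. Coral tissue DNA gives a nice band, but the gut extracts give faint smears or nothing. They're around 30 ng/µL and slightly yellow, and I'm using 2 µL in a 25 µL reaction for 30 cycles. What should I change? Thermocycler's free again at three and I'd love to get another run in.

Dilute the extracts. Yellow gut DNA that fails while coral works most likely carries PCR inhibitors. For three o'clock, I'd take three or four samples and do this:

1. Run 2 µL each of neat, 1:10 and 1:100 extract.
2. Add BSA to 0.4 µg/µL final (0.5 µL of 20 mg/mL stock per reaction) to bind inhibitors.
3. Go to 35 cycles, since much of that DNA is probably fish or bacterial. Leave the annealing temperature alone.
4. Include coral DNA alone, the same amount spiked with 2 µL of each neat extract, and a water blank.

If dilution brings up bands, use that dilution for the rest. If the spiked reactions fail while coral alone works, that confirms inhibition, and stubborn samples need an inhibitor removal column or a bead cleanup.

If the spikes work but the gut samples stay blank, you probably have too little symbiont DNA or it's degraded. Run some extract on a gel to check, and re-extract from gut contents alone, drying off the ethanol and bead beating to crack the tough cells. Nested PCR is the fallback, with blanks carried through both rounds.

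While it runs, look at a smear of gut contents for golden-brown spheres around 10 µm across. Many damselfish eat little coral, so some negatives may be real.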